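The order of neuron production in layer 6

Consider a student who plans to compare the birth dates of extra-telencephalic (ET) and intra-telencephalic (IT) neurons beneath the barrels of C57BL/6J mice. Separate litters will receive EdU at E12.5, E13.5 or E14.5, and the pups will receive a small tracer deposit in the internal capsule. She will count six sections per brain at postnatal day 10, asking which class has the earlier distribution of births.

Each class needs positive evidence of its projection. A small capsule deposit labels mainly E13.5-born neurons and misses essentially the entire E12.5 cohort, which also escapes callosal tracing. Defining IT by the absence of capsule label would add these cells to the IT curve without justification and pull it earlier.

The default is to fill the corpus callosum at postnatal day 5 with 0.5% fluorescent cholera toxin B subunit, using a different color from the capsule tracer and injecting opposite the counted hemisphere. The technique is serviceable, but has not been shown to classify more accurately than exclusion. A good fill labels most upper-layer and layer 5A neurons and about 30% of those in layers 5B and 6. Poorly filled brains are rejected.

For each tracer in layer 6, let n(d) be the number of traced EdU-positive neurons per section for birth date d. The share born on that date is n(d) / [n(E12.5) + n(E13.5) + n(E14.5)].

The student should infer the order from these two sets of shares and tabulate neurons with neither tracer as unclassified.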